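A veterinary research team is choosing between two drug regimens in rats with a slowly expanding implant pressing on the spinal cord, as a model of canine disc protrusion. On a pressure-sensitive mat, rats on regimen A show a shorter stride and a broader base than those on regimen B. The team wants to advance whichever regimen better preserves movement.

1. Why might choosing B be wrong?

Regimen A could preserve more motor capacity while leaving more pain. Guarding would then mimic weakness and invert the ranking.

2. What should the team measure?

They should follow mechanical and thermal sensitivity alongside gait, then rank regimens against shams by swimming, which spares the paws, and rotarod, introduced only at the endpoint because training might be therapeutic.

3. What would suggest guarding?

Rats on A would be more sensitive yet perform better. The supporting evidence is limited to mice, so check whether non-sedating pain relief improves gait.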